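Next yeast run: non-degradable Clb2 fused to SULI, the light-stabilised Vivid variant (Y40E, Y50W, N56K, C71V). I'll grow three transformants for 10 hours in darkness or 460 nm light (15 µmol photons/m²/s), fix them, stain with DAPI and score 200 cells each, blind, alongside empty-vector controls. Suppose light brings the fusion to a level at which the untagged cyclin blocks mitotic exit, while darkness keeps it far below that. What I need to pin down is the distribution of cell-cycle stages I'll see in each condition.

Staging by bud size and DAPI was developed in budding yeast and relies on bud growth and nuclear division marking progress through the cycle. Both remain readable here. Persistent Clb2 permits chromosome separation but prevents spindle disassembly and cytokinesis, so arrested cells have a recognisable appearance, even when enlarged after ten hours.

Applying the untagged cyclin's threshold assumes that the fusion retains its activity. Native Vivid dimerises in light, which could pair up Clb2 molecules. However, Y40E alters the N-terminal contact needed for that dimer, and Clb2 generally tolerates tags. Residual pairing would have to substantially obstruct Cdc28 binding or substrate access to prevent arrest, which is unlikely. In darkness, there is too little fusion for it to matter. The modest blue dose should not itself cause arrest, as the illuminated empty-vector cells will check.

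In light, most cells should therefore be large-budded with two separated DNA masses, indicating late anaphase or telophase arrest. A rough expectation is 70–90%, with few unbudded or small-budded cells. Dark cultures should resemble the asynchronous controls, with roughly 30–40% unbudded, 40–50% budded with one nucleus and 10–25% with divided nuclei, provided they remain in exponential growth.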